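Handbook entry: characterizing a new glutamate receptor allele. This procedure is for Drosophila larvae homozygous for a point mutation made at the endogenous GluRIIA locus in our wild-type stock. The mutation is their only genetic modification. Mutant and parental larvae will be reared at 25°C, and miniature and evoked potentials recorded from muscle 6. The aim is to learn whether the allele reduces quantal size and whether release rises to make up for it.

1. Use the parental wild-type stock as the baseline. It matches the mutant except for the allele being tested. A different baseline is needed when experimental larvae carry a muscle Gal4 driver, because larvae with only a driver such as MHC-Gal4 already have smaller minis and higher quantal content than wild type. These animals carry no driver, so a driver control would introduce an irrelevant difference.

2. Rear both stocks side by side at 25°C, as planned. Compensation for a Gal4-driven dominant-negative receptor weakens at 29°C and disappears at 30°C, which is why failures in warm-reared larvae are retested cooler. This experiment is already at the cooler temperature.

3. Record both genotypes in the same saline, alternating between them. Release depends steeply on calcium, and alternating keeps day-to-day variation from resembling a genotype effect.

4. For each junction, measure mean mEPSP and mean EPSP amplitudes. Divide the EPSP by the mEPSP to estimate quantal content. Keep all three values, since the ratio cannot show which amplitude moved.

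5. Compare the minis first. If the mutant's are no smaller than the parent's, there is no evidence of a quantal size deficit to compensate for.

6. If the minis are smaller, examine the evoked response. An unchanged EPSP with raised quantal content indicates full compensation. A reduced EPSP with some rise in quantal content indicates partial compensation. An EPSP that falls in proportion to the minis leaves quantal content unchanged and indicates no compensation.

7. Report all three measures relative to the parental stock, with their uncertainty. That two-genotype comparison answers the question, so proceed without extra control crosses or a second rearing temperature.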